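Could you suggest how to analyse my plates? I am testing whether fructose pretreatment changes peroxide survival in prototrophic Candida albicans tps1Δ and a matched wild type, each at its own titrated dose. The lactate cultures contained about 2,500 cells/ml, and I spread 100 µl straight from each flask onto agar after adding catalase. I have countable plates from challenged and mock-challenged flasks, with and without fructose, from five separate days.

Use the standard survival ratio. Counts of this mutant can mislead when cells pass through PBS, which kills some, apparently osmotically, and may do so unequally across treatments. Yours went directly from flask to agar, so that loss cannot arise.

Divide each challenged count by its matching mock count. For each strain and day, divide survival with fructose by survival without it. Average the logarithms of those ratios, calculate a 95% confidence interval across days, and back-transform. An interval entirely above one supports protection at that strain's dose. Your existing plates are suitable.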